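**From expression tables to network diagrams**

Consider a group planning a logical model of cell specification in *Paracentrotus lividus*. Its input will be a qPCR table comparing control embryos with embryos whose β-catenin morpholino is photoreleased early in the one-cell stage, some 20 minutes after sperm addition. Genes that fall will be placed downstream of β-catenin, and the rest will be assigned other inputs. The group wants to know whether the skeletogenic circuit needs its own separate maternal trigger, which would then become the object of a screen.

A missing connection in a network is a claim of independence, and this table cannot support one. With release at that time, skeletogenic transcripts stay within twofold of control values, although most embryos are animalized. The same genes lose expression when translation is blocked before fertilization. The proposed rule would thus detach a dependent circuit from β-catenin and launch a screen on a false premise.

The model should instead be built from embryos injected with plain morpholino as unfertilized eggs. First confirm that they lack both *tbr* and *foxA*. The latter is insufficient alone, as it is lost even after release at four hours. Next, measure each network gene by qPCR and in situ hybridization at two stages, to distinguish activation from maintenance. At 18°C, 10 and 15 hours are suitable.

Place genes that lose expression downstream of β-catenin, without assuming direct regulation. Omit the connection only where level and pattern both remain normal, and mark unchanged genes tested solely by later release as unresolved. The skeletogenic circuit belongs downstream, and its persistence in the original table should not be used to justify the screen.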